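A tagged fragment of the yeast prion protein Sup35 is meant to let researchers follow the protein's aggregates. Yet it can erase the size difference between normal and mutant aggregates, possibly by attracting the chaperones that break them up. The mutation then appears to do nothing.

Bafilomycin blocks the last step of cellular recycling so that turnover can be measured. It also raises an early recycling signal in fed cells, probably through oxidants, which can make the response to starvation look small.

In each case, the tool narrows the gap between the groups being compared.

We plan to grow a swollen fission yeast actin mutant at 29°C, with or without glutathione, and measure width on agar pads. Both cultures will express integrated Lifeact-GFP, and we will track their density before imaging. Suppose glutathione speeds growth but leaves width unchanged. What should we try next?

Both cultures contain a tool that contacts the working machinery, so the comparison may have shrunk before the supplement arrives.

| Part | Prion | Recycling | Polarity |
|---|---|---|---|
| Tool | Tagged fragment | Bafilomycin | Lifeact-GFP |
| Shifted quantity | Aggregate size | Fed signal | Untreated width |
| Effect at risk | Mutation | Starvation | Glutathione |

These cases share a pattern, with no common mechanism established. Lifeact can itself partly correct mutant shape, so it may conceal a real rescue. This is known from one mutant and needs testing in yours.

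**Remove the reporter first.** Compare wild type and mutant with and without Lifeact and glutathione, measuring calcofluor-stained width at the septum. A more normal untreated mutant with Lifeact indicates suppression. If baseline or response shifts, trust the untagged cells.

**Then limit breakdown.** If untagged cells also fail to narrow, delete a glutathione-degrading dipeptidase and measure growth across twofold dilutions. A higher dose requirement suggests nutrition, stronger rescue suggests intact glutathione, and no change is ambiguous. Repeat the imaging at an effective dose, including untreated double mutants.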